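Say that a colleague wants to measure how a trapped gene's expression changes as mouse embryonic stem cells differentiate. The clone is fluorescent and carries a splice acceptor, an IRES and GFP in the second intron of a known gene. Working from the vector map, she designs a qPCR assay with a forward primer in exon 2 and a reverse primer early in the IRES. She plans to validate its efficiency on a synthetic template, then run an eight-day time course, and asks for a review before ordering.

The assay counts only transcripts that retain the reverse primer's site. A synthetic template copied from the map can establish efficiency, but cannot show that the cells make that molecule.

An IRES trap can fluoresce while the host exon splices to a cryptic acceptor just ahead of the reporter, removing the IRES. Her primers would miss such transcripts, and she could mistake a weak signal for weak expression. Whether this happens in mouse cells with her IRES is not established, so she should determine the junction before building an assay on it.

1. Scan the cassette for acceptor motifs. This cheaply flags possible competitors, while sequencing will show which is used.
2. Prepare DNase-treated RNA from the fluorescent clone. Make cDNA with random primers or a primer inside GFP, alongside a control lacking reverse transcriptase.
3. Amplify from exon 2 into the GFP coding sequence. This primer placement matters most, because GFP is present whichever of these acceptors is used. Allow enough extension time for the full IRES-containing product.
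4. Sequence every product, including small bands that she might otherwise discard.
5. Align each sequence to the host gene and cassette, and mark the first cassette base after the exon 2 donor.

The sequences decide the design. If they show only the designed junction, her proposed primers suit this clone. If they show a downstream junction, she should put the reverse primer in GFP and design the amplicon across the observed join. For a transcript without the IRES, she should also examine the host reading frame before relating RNA levels to fluorescence.

If both junctions appear, she needs a specific assay and a standard curve for each. Comparing bands in a shared reaction would mislead her, because the shorter product amplifies more readily.

She should order the exon 2 and GFP primers now, and choose the time-course assay once the junction sequences are back.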